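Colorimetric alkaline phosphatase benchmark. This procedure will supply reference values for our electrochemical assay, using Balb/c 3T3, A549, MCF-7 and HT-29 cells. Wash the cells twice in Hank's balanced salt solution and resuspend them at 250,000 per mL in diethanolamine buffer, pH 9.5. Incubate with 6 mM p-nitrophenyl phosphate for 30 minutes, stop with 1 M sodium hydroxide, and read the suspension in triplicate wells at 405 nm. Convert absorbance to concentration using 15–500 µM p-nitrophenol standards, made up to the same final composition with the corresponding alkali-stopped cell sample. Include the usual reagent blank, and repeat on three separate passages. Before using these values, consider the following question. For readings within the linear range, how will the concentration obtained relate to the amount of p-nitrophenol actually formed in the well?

My first thought is that the cells are still in the well, so the reader sees more than p-nitrophenol. Cells and debris scatter light at 405 nm, and some cellular components absorb there. A reagent blank alone would not remove that, and it could matter near 15 µM. However, the standards contain the corresponding alkali-stopped cell sample at the same final composition. The background therefore appears in the calibration intercept, and any effect on the dye's response appears in the slope. To leave a bias, standards and samples would have to differ appreciably in their cell material. At 250,000 cells per mL, with washing to remove medium and alkali largely dissolving the cells, I expect any such difference to be small.

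Next I ask whether the product is all in its coloured form and stays constant. With a pKa near 7.2, p-nitrophenol is essentially fully ionised after the stop, in samples and standards alike. The alkali halts the enzyme, so the stopped cells will not generate appreciable extra product in the standards. Some substrate may hydrolyse spontaneously, but that should be minor over 30 minutes with a prompt read, and the reagent blank accounts for it when I attribute product to the enzyme.

I therefore expect the concentration obtained to match the p-nitrophenol actually formed, essentially one to one within ordinary measurement error, with no systematic inflation from the cells. I would use each cell line's matched curve with its fitted intercept and treat the blank identically for standards and samples. Multiplying the final-well concentration by the final volume gives the amount formed, and the sodium hydroxide dilution only needs correcting for if I want the concentration before stopping. The values are suitable references for the electrochemical assay.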